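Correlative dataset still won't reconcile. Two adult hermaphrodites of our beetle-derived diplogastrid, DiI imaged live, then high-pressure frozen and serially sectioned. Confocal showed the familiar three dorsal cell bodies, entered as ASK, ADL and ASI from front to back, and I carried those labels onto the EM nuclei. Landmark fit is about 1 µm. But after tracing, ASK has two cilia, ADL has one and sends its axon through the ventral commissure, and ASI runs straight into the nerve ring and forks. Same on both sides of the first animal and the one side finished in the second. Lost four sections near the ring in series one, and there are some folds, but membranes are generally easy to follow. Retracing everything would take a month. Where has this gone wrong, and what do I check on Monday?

The likeliest error is the C. elegans names assigned at the confocal. In P. pacificus, another diplogastrid, the trio is most likely ADF, ASK, ADL, because ADF fills and ASI does not. Three matching sides argue strongly against lost sections or folds, so don't retrace.

Your "ASI", entering the ring directly and forking, looks like ADL, even if it has only one cilium. Counting forward, your "ADL" is probably ASK and the biciliate "ASK" ADF.

On Monday, give the cells neutral labels and compare their axon routes and ciliary endings with those of P. pacificus. Don't rely on sheath entry order or channel position, which can vary between sides. Check the front cell's cilia for a large, bulbous base, favoring ADF. Ending in the channel isn't enough, since in P. pacificus the wing neuron homologs do too, including the biciliate but unfilled putative AWA. Keep the names provisional, especially ADF, and test remaining doubts using synaptic partners in series two.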